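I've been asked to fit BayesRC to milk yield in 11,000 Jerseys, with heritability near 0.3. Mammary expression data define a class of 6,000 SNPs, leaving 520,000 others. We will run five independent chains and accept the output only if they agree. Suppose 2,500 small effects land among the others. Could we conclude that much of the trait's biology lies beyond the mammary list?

Poor convergence is the obvious objection, but requiring five chains to agree covers that. What bothers me is asking two very unequal groups to compete for signals that are hard to place. If many members of the bigger group resemble the true sources, they can collectively win assignments that none deserves. My remainder contains SNPs correlated with the mammary ones, so every chain could understate the list's contribution, and I'd blame the list.

BayesRC can leak effects out of a complete annotation. With 4,000 causal variants, that might mean a few hundred strays or a few thousand, mostly tiny. So 2,500 could be leaked, real or a mixture, and I have no standard amount to subtract.

I'll generate phenotypes from these Jersey genotypes at heritability 0.3, keeping both classes unchanged. Causal variants will start entirely within the mammary class, then move out in stages, with replicate fits each time. I'll report every scenario that matches our counts by class and component, and claim no outside contribution from them if the all-inside one matches.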